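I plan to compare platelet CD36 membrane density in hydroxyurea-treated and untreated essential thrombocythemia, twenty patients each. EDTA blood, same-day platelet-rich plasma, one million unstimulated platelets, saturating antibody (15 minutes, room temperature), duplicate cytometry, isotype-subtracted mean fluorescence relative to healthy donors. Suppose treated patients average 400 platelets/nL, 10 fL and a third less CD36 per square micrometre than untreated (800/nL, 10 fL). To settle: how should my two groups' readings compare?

With saturating antibody, your cytometer reports accessible CD36 per platelet, which is density multiplied by surface area. Size could therefore hide a density difference, but treated platelets would need 50% more area to cancel this one, or roughly 1.8 times the volume at similar shape. Both groups average 10 fL, and EDTA swelling should affect them alike given comparable handling times.

The twofold difference in platelet count could matter if it changed the antibody available per cell. However, you stain one million platelets in each tube and measure them individually. Treated samples bring about twice as much plasma, with some CD36-bearing vesicles, but a few microlitres are unlikely to deplete a saturating antibody. If density were really equal, your groups should therefore read alike despite their different counts.

Expect the treated group's isotype-subtracted mean fluorescence to be about two thirds of the untreated group's. Dividing both by the same healthy reference preserves that ratio, so if untreated patients read 1.2 times healthy, for example, treated patients should read about 0.8.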